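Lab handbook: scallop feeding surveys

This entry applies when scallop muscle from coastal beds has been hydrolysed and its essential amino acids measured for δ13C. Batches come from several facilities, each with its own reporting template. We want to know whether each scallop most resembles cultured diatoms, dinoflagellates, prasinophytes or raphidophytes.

People usually classify using whichever amino acids every file contains, but this can destroy the published separation. Diatoms and prasinophytes overlap on Leu, Lys, Phe, Thr and Val alone.

1. Look for isoleucine first, because it resolves that pair. Losing only Lys leaves all four groups distinct.
2. Cross-validate discriminant models of the cultures on all six and on your subset, subtracting each sample's panel mean each time. Inspect pairwise errors, because this guidance comes from one library.
3. If the pair merges, measure isoleucine or pool them, since separate labels would mislead.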